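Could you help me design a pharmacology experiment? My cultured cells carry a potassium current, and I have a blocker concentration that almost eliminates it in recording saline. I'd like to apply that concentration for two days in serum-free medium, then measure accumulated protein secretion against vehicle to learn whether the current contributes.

Most people reuse the recording dose, which assumes that it blocks equally well in medium. That can fail even without serum. A dose of WAY 123,398 that nearly eliminates hERG1 current in HEK cells does far less after 15 minutes in warm Opti-MEM. Whether other combinations do this is unsettled, so test yours first.

1. Prepare your dose and a higher one in fresh saline, in medium given 15 minutes at 37°C, and in medium given two days with cells.
2. Measure percentage block by each under voltage clamp, including drug-free medium as a baseline.
3. If your dose holds up, use it. If it fades, assay secretion across doses reaching one that still blocks after incubation, and see whether the two effects move together.
4. When raising the dose, test the highest on a line that has related channels but lacks yours. Add a second blocker, cell counts and another secreted product.

Accept unchanged secretion as a negative only if the incubated drug blocks strongly. Otherwise, report it as inconclusive.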